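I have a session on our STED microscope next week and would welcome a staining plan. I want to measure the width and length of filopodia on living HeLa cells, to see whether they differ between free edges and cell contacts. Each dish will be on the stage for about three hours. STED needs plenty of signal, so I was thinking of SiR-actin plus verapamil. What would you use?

A live STED image records the cell edge as it is after exposure to the label, so finer resolution cannot undo a change the label causes. SiR-actin makes HeLa cells bleb and form actin aggregates even at low doses. With verapamil, this starts as early as one hour, well within your session. SiR-XActin largely avoids both effects and labels more evenly. Add it to the medium at 1 µM about two hours ahead, leave out verapamil, and take the dishes to the microscope unwashed, exciting near 652 nm.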